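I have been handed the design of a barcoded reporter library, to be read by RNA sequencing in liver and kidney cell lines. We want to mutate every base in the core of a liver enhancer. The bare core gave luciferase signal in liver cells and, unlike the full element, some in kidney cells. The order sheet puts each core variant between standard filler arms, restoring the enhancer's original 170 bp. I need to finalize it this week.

Those filler arms turn a flank deletion into a flank substitution, and nobody has tested that construct. With different junctions and spacing, a core that works bare could be dead between them. I would then be measuring hundreds of mutations against background. The kidney signal bothers me too, since it suggests that the core is already regulated differently.

I need a pilot before ordering. I will start from the shortest liver-specific fragment and compare it with versions whose left, right, or both flanks are either removed or filled to length. I will use two unrelated fillers and add partial native truncations. Each design gets several barcodes, with RNA normalized to DNA separately in each cell line, across independent transfections. DNA counts will confirm that silent constructs were present.

If either arm alone kills activity with both fillers, an accidental repressor site becomes a poor explanation. I don't know how likely silence is, as the precedent is thin. Regardless, I will scan the core within its native flanks, since that is the enhancer we want to understand.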